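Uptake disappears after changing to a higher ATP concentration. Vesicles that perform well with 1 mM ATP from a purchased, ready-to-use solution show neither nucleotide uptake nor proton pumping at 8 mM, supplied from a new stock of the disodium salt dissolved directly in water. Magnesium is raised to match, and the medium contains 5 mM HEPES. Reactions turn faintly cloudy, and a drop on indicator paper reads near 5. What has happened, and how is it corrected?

The new ATP stock has acidified the reactions. Disodium ATP dissolved in water has a pH of about 3, and at 8 mM it overwhelms 5 mM HEPES, whereas ready-to-use solutions are already neutralised. At pH 5 the proton pump works poorly and membranes tend to aggregate, which explains both the lost activity and the cloudiness.

Make a fresh 100 mM stock by dissolving the salt in about 70% of the final volume on ice and bringing it to pH 7.0 to 7.2 with NaOH or KOH. Expect to need roughly 1.5 to 2 moles of base per mole of ATP, adding it slowly near the end. Make up to volume, check the concentration at 259 nm (a 1:2,000 dilution should read 0.77 in a 1 cm cell), and freeze in aliquots.

Raise the HEPES to 20 to 30 mM, reducing sucrose or salt to preserve osmolarity. Check the pH of the complete mixture before adding fresh vesicles, because magnesium binding releases more protons from ATP. Then compare the new stock at 1 and 8 mM with the purchased solution at 1 mM.

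If cloudiness persists at the correct pH, recheck the magnesium concentration. If pumping returns but uptake looks low, remember that eight times more cold ATP dilutes the tracer eightfold, so recalculate with the new specific activity. If it is still low and these are chromaffin granule vesicles, retitrate chloride, starting around 10 to 20 mM in total, because its optimum rises with ATP. Supply the magnesium as acetate for this, since MgCl2 adds chloride and sulfate inhibits uptake.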